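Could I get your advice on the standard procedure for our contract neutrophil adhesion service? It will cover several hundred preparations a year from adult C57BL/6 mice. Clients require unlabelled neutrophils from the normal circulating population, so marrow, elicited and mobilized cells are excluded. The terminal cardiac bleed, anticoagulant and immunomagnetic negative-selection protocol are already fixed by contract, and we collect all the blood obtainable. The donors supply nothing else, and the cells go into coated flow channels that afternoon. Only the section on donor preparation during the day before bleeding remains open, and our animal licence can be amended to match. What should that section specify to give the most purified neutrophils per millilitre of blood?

What if many circulating neutrophils never reach the purified fraction? Yield is the starting count multiplied by recovery. Mobilization is excluded, which leaves little room to raise the count, but even a fixed protocol can recover different proportions from different blood. Negative selection risks discarding neutrophils attached to unwanted cells, and platelets bind neutrophils readily. The anticoagulant and washes cannot be changed, but the platelets can be removed beforehand, because the donors supply nothing else.

Principles alone do not establish how common these complexes are or whether depletion repays the effort. Those points rest on experimental findings: mouse neutrophils often carry platelets, and depleted donors tend to give two to three times the yield, apparently with unchanged assay behaviour. Support for that figure is slight. Counting neutrophils before and after selection in a few donors would expose the loss.

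Amend the licence to specify platelet depletion with anti-GPIbα antibody, about 2 µg/g intravenously, on the day before bleeding. Since the gain may be kit-dependent and treatment could alter the cells, compare recovery and channel adhesion with control donors in the first batch.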